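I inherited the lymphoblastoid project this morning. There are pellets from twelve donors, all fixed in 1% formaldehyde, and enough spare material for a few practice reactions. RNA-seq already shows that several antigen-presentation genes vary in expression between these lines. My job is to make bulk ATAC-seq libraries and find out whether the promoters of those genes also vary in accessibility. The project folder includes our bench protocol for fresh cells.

Almost anyone would start by following that protocol, 37 °C incubation included. With these pellets I would be giving away promoter contrast. Formaldehyde flips the response to heat: tagmenting at 55 °C hurts transcription start site enrichment in fresh nuclei, but lifts it by about half in crosslinked ones.

I'll plan on half an hour at 55 °C in the thermocycler, unshaken, followed by reversal with SDS and proteinase K for 15 hours at 65 °C. Slightly thinner enhancer coverage is acceptable for my question. Extra mitochondrial reads will cost money, so my minimum order is the nuclear depth I need divided by the non-mitochondrial fraction.

The effect hasn't been widely tested, so I'll split the spare material between both temperatures. I'll divide the aggregate start-site summit by coverage 2 kb out, count mitochondrial reads and inspect my genes. I'll also score nuclear reads in pooled peaks, remembering that a tie there can conceal better promoter signal. All twelve donors then get the same temperature.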